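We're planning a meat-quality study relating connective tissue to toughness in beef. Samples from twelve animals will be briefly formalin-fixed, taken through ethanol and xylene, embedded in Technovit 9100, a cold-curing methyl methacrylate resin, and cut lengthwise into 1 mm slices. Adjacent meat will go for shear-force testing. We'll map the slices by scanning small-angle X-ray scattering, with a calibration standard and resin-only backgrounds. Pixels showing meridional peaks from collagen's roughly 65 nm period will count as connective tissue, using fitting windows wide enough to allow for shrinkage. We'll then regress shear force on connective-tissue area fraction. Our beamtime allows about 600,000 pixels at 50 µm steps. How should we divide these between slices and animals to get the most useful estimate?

The budget gives 50,000 pixels per animal, or 125 mm². The regression has only twelve independent points, so all animals should stay, and the millimetre-scale patchiness of perimysium favours several separated fields. That allocation is useful only if a positive pixel means connective tissue.

Fixation and dehydration shorten the collagen period, but the wide windows cover this. Resin scattering is covered by the backgrounds. Muscle's own axial repeats, including myosin's near 43 nm, should be separable using several collagen orders.

The resin also replaces water inside the fibrils. Low-order meridional peaks depend on the electron-density difference between overlap zones and gap zones, and therefore on what fills the gaps. Approximate known values are 0.33 electrons per cubic ångström for water, 0.38 for the polymer and 0.44 for protein. Full infiltration could thus halve the contrast and cut intensity to roughly a third or a quarter. Background subtraction cannot restore that signal. Collagen might go undetected, while poorly infiltrated patches containing air could scatter strongly. The map would then partly record embedding quality.

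Slice thickness raises the opposite possibility. A 1 mm path crosses perhaps fifteen to twenty fibres, each sheathed in collagen, so a sensitive measurement could score nearly every pixel positive. With reduced contrast and short exposures, missed collagen seems the likelier failure, although drying can also strengthen some orders. Either way, area fraction would depend on the detection threshold, and extra pixels would not repair it.

This is a substantial risk rather than a certain failure, and it should be settled before the study samples are embedded. One spare piece with visible perimysium should be split, half embedded and half kept fixed and hydrated, and both scanned at the planned exposure. If the resin half distinguishes the same septa from muscle, embedding can proceed. Otherwise, the study should use hydrated slices in sealed cells.

With the preparation chosen that way, the allocation is twelve animals, five well-separated slices each, and one randomly placed field of 100 by 100 pixels per slice.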